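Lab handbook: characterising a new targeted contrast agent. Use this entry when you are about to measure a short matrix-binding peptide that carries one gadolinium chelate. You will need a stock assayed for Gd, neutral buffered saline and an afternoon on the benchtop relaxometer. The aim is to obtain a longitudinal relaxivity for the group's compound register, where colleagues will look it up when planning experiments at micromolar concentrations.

Most people would first fit a line to 1/T1 against concentration. However, such a peptide's r1 can double between 20 µM and 2 mM, leaving the slope too high for micromolar work.

1. Prepare triplicates at 0.02, 0.2 and 2 mM Gd, because a narrow range can hide the change.
2. Measure their T1 alongside replicate buffer blanks. The weakest sample barely exceeds the buffer's rate, so a poor blank can fake a trend.
3. Work out r1 = [1/T1(sample) − 1/T1(buffer)]/c for each tube, in seconds and mM Gd. Separate values reveal what a fit hides.
4. Treat plain Gd-DOTA identically. Drift in both series implicates blanks or dilutions, while a rise in the peptide alone indicates a real dependence.
5. Before recording a cause, test for free Gd and use light scattering to seek assemblies. If the leading suspect, self-association, is responsible, the rise reflects slower tumbling.
6. Register one slope when the values agree within error. Otherwise register each with its concentration, and direct micromolar users to the dilute value.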